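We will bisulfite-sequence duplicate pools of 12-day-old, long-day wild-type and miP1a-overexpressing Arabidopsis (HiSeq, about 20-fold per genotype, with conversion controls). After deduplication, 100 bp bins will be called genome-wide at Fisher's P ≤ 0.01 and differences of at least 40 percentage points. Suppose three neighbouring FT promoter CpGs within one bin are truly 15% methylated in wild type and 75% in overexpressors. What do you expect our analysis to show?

Let's put the counts on the board first. With about 20 reads at each of three CpGs, we expect roughly 9 methylated calls out of 60 in wild type and 45 out of 60 in the overexpressor. Could sampling noise produce or hide that gap? Its standard error is about 7 percentage points if the calls are independent. Neighbouring sites often share a molecule, so let's take the harsher case of only 20 independent observations per genotype. We then have 3 against 15, a Fisher's P of about 0.0003, and a standard error near 13 points. Even then, we clear the 40-point threshold more than nine times in ten. Testing around a million bins will yield some false calls elsewhere, but that does not make this true difference disappear.

Next we ask whether conversion errors cancel between genotypes. They need not cancel exactly, but failure rates are typically around 1% or less, and our controls measure them. They cannot do much to a 60-point gap.

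Finally, we are testing a bin, so we should ask what else is in it. One additional unchanged CpG would dilute the difference to 45 points, and two would take it to 36. Arabidopsis averages only two or three CpGs per 100 bp, so our three probably account for most or all of them, which we can check in the reference sequence. We should score CG separately from CHG and CHH, as is usual in plants, because pooling every cytosine would swamp the signal.

We therefore expect the FT promoter bin to be called as CG-hypermethylated in the overexpressors, at about 15% versus 75%, with the observed difference usually between roughly 45 and 75 points. Both duplicate pools should show the same direction, with noisier individual values.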